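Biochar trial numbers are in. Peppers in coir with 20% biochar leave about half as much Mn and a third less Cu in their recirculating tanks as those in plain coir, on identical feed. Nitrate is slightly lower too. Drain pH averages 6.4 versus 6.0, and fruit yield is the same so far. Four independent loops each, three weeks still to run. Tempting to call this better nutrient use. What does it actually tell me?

So far it tells you that more Mn and Cu leave the solution in the biochar loops, most likely because the substrate is holding them. Biochar binds Cu well, and the higher pH favors both metal sorption and microbial Mn oxidation. The nitrate dip could be microbial immobilization, denitrification or uptake. With equal feed and yield, you haven't shown better nutrient use.

The quickest check is to analyze young, fully expanded leaves from every loop now. Similar or lower Mn and Cu with biochar supports retention, while higher values suggest extra uptake. If Mn is below roughly 30 mg/kg or Cu below 5, deficiency is the concern, and the next run will need more of them or a lower pH.

Keep the treatments unchanged for the last three weeks, logging additions and tank volumes so you can compare masses. At harvest, measure dry mass and nutrient content of fruit, leaves, stems and recoverable roots, including earlier picks and prunings where possible. Digest used and unused samples of both substrates too, since biochar brings its own Mn and Cu. Treat each loop as one replicate.

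If the plants contain more of what you supplied, you can claim better uptake efficiency. Otherwise, report lower dissolved Mn and Cu with no detected yield difference. Next time, add a coir control held at drain pH 6.4 to separate biochar's liming effect from its other effects.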